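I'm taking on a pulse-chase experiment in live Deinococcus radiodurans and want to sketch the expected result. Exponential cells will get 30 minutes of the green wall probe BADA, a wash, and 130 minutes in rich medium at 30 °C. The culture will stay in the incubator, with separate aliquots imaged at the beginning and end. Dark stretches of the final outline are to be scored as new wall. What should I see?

Light-induced growth arrest needn't concern me, since the cells being chased never sit under the laser. What gives me pause is that calling dark material new assumes all the old material began bright. In any chase, whatever escaped the initial label can later masquerade as fresh synthesis.

And some wall does escape here. BADA labels the periphery of these cells but leaves the septa essentially dark, growing though they are. I know of no established reason. When sisters separate, the old septum becomes outer surface. So I should see green arcs alongside dark ones, and scoring the whole dark length as new would overstate growth there.

I need to measure that unlabeled wall at the outset, which takes a membrane counterstain. I'll add 15 µM Nile Red midway through the pulse and confirm red-only septa in the first aliquot. For 40–50 newly separated, symmetric pairs, I'll record one cell's green length and septal length. After the chase I'll choose pairs at the same stage and measure green and red-only stretches around their outsides, skipping the new septum. Assuming the BADA hasn't moved, growth is the difference between the two times, and I expect a gain in both lengths.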